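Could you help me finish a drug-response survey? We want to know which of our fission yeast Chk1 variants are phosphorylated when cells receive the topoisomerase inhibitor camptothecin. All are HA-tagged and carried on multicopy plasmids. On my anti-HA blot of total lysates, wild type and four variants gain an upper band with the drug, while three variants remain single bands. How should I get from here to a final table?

Entering those three as unphosphorylated could mislabel variants that respond weakly. Less of the Chk1 pool shifts with multicopy expression than with an integrated gene, and a mutation can make that small fraction invisible. Your wild-type lane proves only that you can see a wild-type response. Accept the four clear shifts, and follow up the rest.

1. Grow each unresolved variant, wild type, nonphosphorylatable S345A and empty vector with camptothecin or solvent alone. Harvest when wild-type phosphorylation is strong.
2. Bead-beat in cold 10 mM sodium phosphate pH 7, 150 mM NaCl, 1% NP-40, 10 mM EDTA, 50 mM NaF and 2 mM DTT, plus orthovanadate and protease inhibitors. Clear at low speed.
3. Rotate 10 mg of protein in 500 µL with mouse anti-HA for one hour at 4°C, titrating the antibody by Chk1 depletion. Add 50 µL of protein A beads for another hour.
4. Wash three times in lysis buffer and boil for five minutes in 120 µL of 2× Laemmli buffer.
5. Run two 55 µL portions on 8% gels. Probe one for fission yeast Chk1 phospho-S345 and the other with rabbit anti-HA to measure recovery.

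Enter "yes" for any reproducible drug-induced phospho-specific band, however faint. Enter "no detectable S345 phosphorylation" only if it is absent, recovery resembles wild type, wild type responds, and both negative controls lack phospho-signal. Poor recovery leaves the entry unresolved.

Compare the calls with checkpoint delay. A functional negative should make you question sensitivity, although function cannot replace the blot and may be lost on integration. This approach rests on very few mutants and its sensitivity gain is unmeasured, so keep both the enrichment and the phospho-specific antibody. Other phosphorylation sites remain untested.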